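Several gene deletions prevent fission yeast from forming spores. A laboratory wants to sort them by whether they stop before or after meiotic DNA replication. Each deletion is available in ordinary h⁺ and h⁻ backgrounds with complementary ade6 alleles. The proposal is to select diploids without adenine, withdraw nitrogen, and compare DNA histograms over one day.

Build the diploids from mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one allele and hphMX to the other, and select for both resistances. Use prototrophs, and place each deletion in both parents with a third marker.

1. What does this achieve that adenine selection does not?

H1Δ17 stops mating-type switching, and the two drugs demand both mat1 alleles. Complementation at ade6 only selects diploidy. It leaves cells that express a single mating type, which should imitate a 2C block, and cells that mate, which can imitate replication. A deletion could therefore be sorted wrongly in either direction.

2. How can the laboratory tell that its new cultures behave properly?

Fluorescent reporters driven by the map3 and mam1 promoters should turn on together in starved cells. Wild type should form spores within 24 hours without mating. After clumps are excluded, mei3Δ should remain at 2C, while mei4Δ should replicate without sporulating.

3. What remains uncertain?

Tight synchrony is not assured, and 4C cells need microscopy before being called meiotic. Switching is only the probable source of the mixture, since the selection changes too.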